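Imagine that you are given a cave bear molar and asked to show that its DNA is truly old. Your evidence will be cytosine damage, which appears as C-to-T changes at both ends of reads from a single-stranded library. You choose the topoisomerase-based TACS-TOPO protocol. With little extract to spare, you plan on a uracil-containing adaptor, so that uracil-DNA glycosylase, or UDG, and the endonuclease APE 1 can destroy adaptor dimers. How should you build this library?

Use a dSpacer adaptor, and leave both enzymes in the freezer. A dSpacer is a stable residue that continues the DNA backbone but has no base.

Here is why that choice matters most. When ancient DNA goes through TACS-TOPO with the uracil adaptor and digestion, the C-to-T signal at the 3′ end disappears. You might expect that copying the sample strand before digestion would protect it, but it disappears anyway. Meanwhile the 5′ signal persists, and yield, insert size and mapping rate all look normal. You would trust the library and start doubting the tooth.

So let us go through the preparation. Order a short first adaptor with the dSpacer replacing the uracil near its 5′ end, and have it 5′-phosphorylated and HPLC-purified. Put 1 µL of a 25 µM stock into each 25 µL ligation. Copy the sample strand with Taq polymerase, and continue the protocol without UDG or APE 1. For amplification, choose a polymerase that tolerates uracil, and hold the PCR mix at 72°C for five minutes before you denature.

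Next, run a gel. This adaptor holds dimers down less effectively when input is very low, and your molar may not give you much. Finally, sequence and plot substitutions inward from each end. This preparation preserves C-to-T at both, with yield and mapping rate broadly like those of the digested version.

There is a question at the back: "Do we actually know why it goes, and why just at one end?"

Only in part. The best guess is that the enzymes also cut at the sample's own uracils, which are the very damaged cytosines you hope to read. It could instead be that the adaptor affects how damaged ends are captured or trimmed. The survival of the 5′ signal remains unexplained. But the remedy changes both adaptor and enzymes, and it works in these libraries whichever account is right. For the bear, use dSpacer and do not digest.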